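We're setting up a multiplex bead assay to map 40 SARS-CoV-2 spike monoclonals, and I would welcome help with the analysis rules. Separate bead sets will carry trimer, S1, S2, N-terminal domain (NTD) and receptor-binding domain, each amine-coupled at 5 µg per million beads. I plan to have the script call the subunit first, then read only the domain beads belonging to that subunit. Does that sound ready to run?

Change the script so that it reads every domain for every antibody. As written, it would discard an NTD signal whenever S1 is blank. In ELISA, there are antibodies that bind NTD and trimer but not S1. That knowledge stops at one pair of commercial fragments, but your beads also rely on separate immobilized preparations, so one cannot stand in for another.

Couple equal molar amounts, and add bead sets that hold the antigens by their tags. Run a control antibody that binds both NTD and S1. It verifies that they are on the beads, although another antibody's epitope could remain inaccessible. Flag samples positive on NTD and trimer alone, then test them on the trimer with knockouts and competition against mapped antibodies.

Will tag capture definitely bring S1 binding back? No, it is an option to try, and the reason for the failure is unresolved. Use capture if it works. Otherwise, keep the flagged antibodies as NTD leads, and assign them only when both trimer tests agree.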